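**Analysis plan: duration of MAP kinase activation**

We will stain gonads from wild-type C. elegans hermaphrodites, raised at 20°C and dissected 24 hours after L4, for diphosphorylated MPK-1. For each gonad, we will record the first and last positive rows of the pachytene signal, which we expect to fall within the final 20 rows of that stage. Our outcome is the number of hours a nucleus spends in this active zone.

Nuclei slow as prophase advances, so crossing this zone takes about 1.5 times as long as one row per hour implies. We will count back from pachytene's end and calculate hours = rows ÷ 0.68, the mid-to-late pachytene rate. A 13-row zone would represent about 19 hours.

To check this locally, we will photoconvert rows 19–21 from that end in at least five Dendra2::H2B gonads. If bands travel about eight rows in 10 hours, we will keep 0.68. Otherwise, we will also measure late pachytene and convert with our own rates.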